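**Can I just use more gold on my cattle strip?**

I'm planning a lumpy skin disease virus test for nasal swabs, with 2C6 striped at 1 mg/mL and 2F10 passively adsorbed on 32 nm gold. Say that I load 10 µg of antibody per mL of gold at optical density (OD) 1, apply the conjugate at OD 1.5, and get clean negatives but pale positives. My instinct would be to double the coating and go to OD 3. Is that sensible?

**Best answer:** Yes, go ahead. The time to distrust that instinct is when one monoclonal sits on both the membrane and the gold. With 2F10 in both places, extra conjugate or heavier coating weakens the line, although same-antibody strips don't behave alike in every lab. Your membrane carries 2C6, which recognizes a different epitope, and this exact pairing generally gains signal as loading and OD go up.

Here is how I would make the change.

1. Coat the 32 nm particles with 20 µg of 2F10 per mL of OD 1 gold. A 10 mL batch therefore takes 200 µg.
2. Block and wash as you normally would, then look at the spectrum to make sure that the gold hasn't aggregated.
3. Resuspend to OD 3 and apply your existing volume per strip. That delivers twice the gold you would have had at OD 1.5. Changing the volume as well would change the dose again.
4. Run the old and new conjugates in duplicate on negative swab extract and on a weak positive made in that extract. Expect a stronger positive, and make sure that the negatives remain clear.
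5. Confirm the change with serial antigen dilutions, as you would for any reformulation. Take any claim about the detection limit from that series.

Leave the antibodies in their present roles, because putting 2C6 on the gold produces strong nonspecific signal.

You also have a large gain available on the membrane. With this pair, raising the capture concentration from 1 to 2 mg/mL roughly triples the signal, so it is well worth the additional antibody. Include negatives when you run the new membrane, too.

Make the 20 µg conjugate, apply it at OD 3, and stripe your next card with 2C6 at 2 mg/mL.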